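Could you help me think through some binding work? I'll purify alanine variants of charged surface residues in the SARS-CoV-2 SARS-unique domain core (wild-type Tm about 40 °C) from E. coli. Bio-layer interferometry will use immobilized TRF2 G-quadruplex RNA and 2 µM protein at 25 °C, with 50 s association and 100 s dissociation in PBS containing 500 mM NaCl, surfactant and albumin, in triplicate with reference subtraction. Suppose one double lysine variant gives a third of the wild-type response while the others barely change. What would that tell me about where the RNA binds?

Let's imagine we mapped the wrong site despite clean references and tight triplicates. The step those can't see is folding, since a variant that had lost its structure would also bind poorly. With a Tm near 40 °C, that deserves a look. But to leave only a third of the protein folded at 25 °C, we'd need the Tm to fall by more than 15 °C. Replacing two exposed lysines usually shifts it by a few degrees at most, so unfolding is unlikely. A quick melt in the assay's salt conditions would confirm that.

Could we instead be seeing a general loss of attraction to RNA from removing two positive charges? At 500 mM NaCl, electrostatics reach only about 0.4 nm, so distant charges contribute little. Any of our other variants that remove similar charge without effect argue further against it.

So we'd reasonably conclude that one or both lysines form part of the RNA-binding surface, while the other residues tested contribute little under these conditions. Single substitutions would separate the two. We wouldn't have proved direct contact or a threefold affinity change, because a 50 s response at one concentration also depends on kinetics and occupancy.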